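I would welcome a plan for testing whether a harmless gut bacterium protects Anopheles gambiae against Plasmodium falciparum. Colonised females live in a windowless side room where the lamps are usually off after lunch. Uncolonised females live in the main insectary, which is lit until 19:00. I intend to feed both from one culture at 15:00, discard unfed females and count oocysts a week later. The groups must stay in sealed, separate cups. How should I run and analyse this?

Give both groups identical lighting from before the meal until the next morning. In Anopheles coluzzii, darkness over this period raises both the proportion infected and the oocyst count, even at the same feeding hour and with similar meal sizes. Your colonised females would be darker, so extra infection could hide real protection, and discarding unfed females would not fix that.

1. Use age-matched, uniformly reared females. Darken every cup at 12:00, cover it with foil during the 15:00 feed, and keep it in an opaque container for about 18 hours afterwards. Then put everyone on the same 12:12 cycle.
2. Use one room if possible. Otherwise, put sealed cups of both groups in each room, enclosed identically. With one group per room, you cannot separate bacterium, lighting and room.
3. Check temperature and humidity inside the containers, since enclosing cups can change both.
4. Measure the lighting effect locally. Split an uncolonised cohort, fed from one culture, between dark and lit cups in one incubator. Repeat over several feeds and compare meal sizes in a subsample.
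5. Model prevalence as binomial and counts as negative binomial, adding zero inflation if needed. Make colonisation a fixed effect, along with lighting wherever you varied it. Make feed and cup random, and inspect each feed separately too.
6. Look for controls with at least 50% prevalence and at least five oocysts per midgut. Report these values beside efficacy, which is 100 × (1 − treated/control). Calculate it for both outcomes, because prevalence saturates as intensity rises.

The evidence is limited to one laboratory, colony and parasite strain, so step 4 is your check that it carries over to Anopheles gambiae. Keep the whole dark period, because nobody knows the mechanism or which part matters most.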